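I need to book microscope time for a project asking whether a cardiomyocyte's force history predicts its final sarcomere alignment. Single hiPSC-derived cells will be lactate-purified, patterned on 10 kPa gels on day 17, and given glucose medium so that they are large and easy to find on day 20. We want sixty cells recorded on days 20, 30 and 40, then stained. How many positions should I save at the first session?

The arithmetic is sixty divided by the fraction retained. But that fraction depends on a condition adopted for convenience at the outset, and the cultures that look best early are not always those that last. I can't budget for the end from their opening appearance.

Glucose is the condition in question. It can make cells larger and stronger on day 20, only for them to weaken and die sooner, and stiffer gels would make that worse. I could end up short of complete histories, with no way to add cells retrospectively. The medium has to be settled before the number.

My default will be to continue the purification medium, since it can support single cells through day 40 without a spell in glucose. I need glucose-free RPMI 1640 with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate, replaced every two days. Even then I should expect roughly two thirds to be measurable on day 30 and one third on day 40, which means about 180 positions. Lactate's advantage hasn't held in every lab, so I will book for 180 provisionally, take a pilot to day 40 in both media, and adjust the count to our own retention.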